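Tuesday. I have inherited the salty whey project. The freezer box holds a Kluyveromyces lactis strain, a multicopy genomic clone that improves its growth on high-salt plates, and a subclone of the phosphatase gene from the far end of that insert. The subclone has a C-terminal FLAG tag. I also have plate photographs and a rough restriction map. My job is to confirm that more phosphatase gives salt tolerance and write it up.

My first instinct is to spot the FLAG subclone, run a western, and call it confirmed if it grows, but that could reproduce an accident of cloning. If the genomic fragment ends inside the phosphatase gene, the protein picks up a tail from the vector. FLAG is another tail. Either might give tolerance that the normal enzyme cannot, and neither empty vector nor an early stop codon would warn me.

So I will first get reads across both junctions and look for the gene's own start and stop. If the frame runs into the backbone, I will translate to the first stop and write down the missing and added residues. Losing only a couple still makes it a mutant.

The construct I most need is absent from the box: the entire gene with no tag. I will amplify it from wild-type DNA, including its promoter and 3′ UTR, and put it in the library vector. It goes on the same salt plates as the original clone, FLAG version, and empty vector, since the medium could shift the result. If it matches the original, I can argue for dosage.

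If it does nothing, I still have a candidate. I will remake the exact library allele and test it beside the full-length enzyme with an unrelated tail, all with matching promoter and 3′ UTR. Growth with both would mean the end must be altered, though not by one specific tail. Growth with only the library allele would send me to separate the deletion from the extension. If the remade allele fails, I will reconsider the rest of the insert and whatever regulatory DNA it lacks.

Finally, I will put a known inactivating substitution into a working construct and the original clone. Losing tolerance without losing protein would show that phosphatase activity is needed too.

There is too little evidence to guess the odds or a mechanism. My write-up will specify whichever allele works.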